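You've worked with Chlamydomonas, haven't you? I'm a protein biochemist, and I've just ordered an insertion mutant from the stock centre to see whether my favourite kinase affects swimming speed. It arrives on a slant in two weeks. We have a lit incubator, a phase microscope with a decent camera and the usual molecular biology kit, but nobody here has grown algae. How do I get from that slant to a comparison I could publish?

I haven't worked at a bench, but the route is well established: verify the mutant, compare it with its parent, and show that restoring the gene rescues any defect. Order the matching parental strain now (CC-4533 for the original CLiP collection), along with TAP medium or its stock solutions, because laboratory wild types differ in motility.

When the slant arrives, streak it on TAP agar at 22 to 25 °C under about 50 µmol photons per square metre per second. Colonies take about a week. Pick several, confirm the insertion by PCR and sequence both junctions, since stocks can be mixed or mapped incorrectly. Check the transcript or, better, the protein. Keep backup slants in dim light and transfer them every couple of months, as ordinary glycerol stocks don't work.

Grow both strains side by side in shaken TAP to 1 to 3 million cells per ml, ideally on a 12 hour light and dark cycle, and film at the same time of day. Use a chamber about 100 µm deep, made with double-sided tape, a 10× objective and a red filter to avoid phototaxis. Record clips of 5 to 10 seconds at 30 frames per second or more, at a steady temperature, and track them with TrackMate in Fiji. Healthy wild types swim at roughly 100 to 200 µm per second, so practise until the parent gives consistent numbers.

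Measure 50 to 100 cells from each of at least three independent cultures on different days, with the samples blinded, and treat cultures as your replicates. Record the motile fraction and flagellar length too. If cells are clumped or lack flagella, a few hours in water or nitrogen-free medium often helps.

Insertion strains often carry other mutations, so electroporate in the wild-type gene with a different marker, such as hygromycin resistance, and test several expressing lines. A kinase-dead version would test whether activity matters. Expression can be troublesome, so order a second independent allele now as a fallback. Allow four to six months overall.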